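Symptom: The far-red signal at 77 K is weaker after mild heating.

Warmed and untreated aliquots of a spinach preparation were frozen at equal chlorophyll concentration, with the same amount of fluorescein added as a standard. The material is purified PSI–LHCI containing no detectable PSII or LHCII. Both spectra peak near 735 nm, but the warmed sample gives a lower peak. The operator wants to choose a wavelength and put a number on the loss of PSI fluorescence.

The usual approach is to read PSI at its emission peak, and its weakness is that any PSII light at that wavelength gets counted as PSI. This matters in leaves at 77 K, where a slowly declining PSII tail runs beneath the PSI band and outlasts it, inflating estimates of spillover. For leaves, one detects at the minimum of the Fv/Fm spectrum, near 750 nm, and fits that spectrum with the help of the Fm spectrum to estimate the PSII share.

This preparation, however, contains no detectable PSII. There is no tail to remove and no PSII induction to fit, and moving to 750 nm would merely sacrifice signal. Read the peak as usual.

1. Use identical excitation, slit widths and detector gain for all tubes, and check that the strongest signal does not saturate the detector.

2. Subtract the spectrum of a frozen buffer blank that contains no fluorescein.

3. Run a twofold dilution. If the band shape changes, reabsorption may be distorting it, so dilute until the shape is stable.

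4. Average the signal over a narrow, fixed window centred on 735 nm. Divide by the fluorescein signal from the same tube to allow for differences in position and ice quality. Do not scale each spectrum to its own PSI maximum, which would erase the effect.

5. Calculate the fractional loss as 1 − (normalised warmed signal)/(normalised untreated signal). Repeat with independently treated and frozen aliquots, and report the mean and spread.

6. Overlay the complete spectra. If the band has shifted or broadened, report its integrated area too. Extra emission near 680 nm after heating would suggest uncoupled antenna or pigment.

A decrease that survives these checks can be reported as a real loss of far-red fluorescence from PSI–LHCI. Whether photochemical activity has also fallen requires a separate assay, such as P700 oxidation.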